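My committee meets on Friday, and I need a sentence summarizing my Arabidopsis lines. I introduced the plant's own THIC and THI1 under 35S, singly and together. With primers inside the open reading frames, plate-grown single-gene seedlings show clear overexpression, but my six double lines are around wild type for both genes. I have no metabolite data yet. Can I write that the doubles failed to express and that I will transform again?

Write this instead: "Total THIC and THI1 transcripts are near wild type in the double lines, but their transgenes may be active and their free thiamin substantially elevated, pending measurement."

Your primers also detect the native messages, which appear to decline when both pathway branches are boosted. THIC has a feedback riboswitch, and THI1 seems to drop despite having none. Doubles like yours can contain over ten times the usual free thiamin, whereas singles generally gain little vitamin.

Propose two measurements before any new transformation, using the same plates and harvest time. First, amplify a transcribed region unique to each construct, with wild type as the negative control and a weak, verified overexpressor as calibrator. Second, quantify free thiamin and its mono- and pyrophosphate by LC–MS/MS. Confirm their molar sum against thiamin in a phosphatase-treated half of the extract, and present this total separately from free thiamin.

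Missing transgene transcript together with ordinary metabolites would support silencing. Tell the committee that native repression rests on indirect evidence, and offer to check it with native-only untranslated-region primers.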